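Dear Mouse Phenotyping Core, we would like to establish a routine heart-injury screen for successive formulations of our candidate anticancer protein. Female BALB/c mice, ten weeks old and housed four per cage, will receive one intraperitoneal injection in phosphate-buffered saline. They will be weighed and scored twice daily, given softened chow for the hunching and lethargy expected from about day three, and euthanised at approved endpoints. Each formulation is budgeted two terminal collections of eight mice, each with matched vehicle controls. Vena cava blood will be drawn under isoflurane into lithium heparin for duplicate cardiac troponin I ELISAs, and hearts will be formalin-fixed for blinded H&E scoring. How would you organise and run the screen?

Thank you for the outline. Vena cava sampling avoids the troponin release caused by cardiac puncture, and brief isoflurane exposure is shared by the controls. Lithium heparin is suitable with a compatible mouse ELISA. BALB/c mice can develop spontaneous epicardial mineralisation, but its characteristic appearance and your matched controls should keep it from being mistaken for treatment injury.

The main uncertainty is when to spend your two collections. Conventional sampling within the first day suits infarction or fast-acting cardiotoxic chemicals, where many myocytes die together soon after a known insult. A protein absorbed from the peritoneum may take days to injure the heart, whether directly or through vascular or immune effects. Troponin clears within hours in mice once release stops, so a mistimed sample can be normal despite substantial damage, although results on how long it stays raised after a single dose are mixed across laboratories.

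Scheduling around the day-three illness is not necessarily safer. Hunching and lethargy could reflect gut, liver or kidney toxicity, with cardiac injury occurring earlier or later. Histology preserves a longer record, but lesions take time to appear on H&E, and a late collection may lose the worst-affected mice to humane endpoints. Two guessed times could therefore make successive formulations look falsely clean.

We would add one step before fixing the routine: a single time-course study using the formulation most likely to injure the heart, at the intended screening dose. As a rough schedule, collect small groups with vehicle controls at 6 and 24 hours and on days two, three, four and six, as endpoints allow, taking blood and hearts from any mice euthanised early too. Then place one routine collection at the troponin peak and the other where lesions are clearest before appreciable losses, keeping everything else as proposed. We are fairly confident that timing is the largest avoidable risk, but cannot predict the right window from the clinical signs alone.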